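A genome analyst who finds surplus sequencing reads over a gene's exons, but none over the introns between them, naturally assumes that the extra copies have no introns. Yet complete copies give the same picture if their introns have changed too much for short reads to match the reference.

A veterinary laboratory meets something similar with "universal" influenza typing primers, validated mainly on bird viruses. These can fail on pig swabs full of virus, probably because they fit swine lineages poorly. In both cases, a method recognises the familiar version of something and returns a blank for an altered one.

Now take a question from microscopy.

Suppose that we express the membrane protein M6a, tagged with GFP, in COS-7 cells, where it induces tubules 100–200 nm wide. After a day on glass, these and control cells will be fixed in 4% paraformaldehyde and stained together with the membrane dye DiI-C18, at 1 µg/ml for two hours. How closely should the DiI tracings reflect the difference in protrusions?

Again a single detector faces two versions of its target. The dye corresponds to the alignment software or the primers, ordinary membrane to the familiar sequence, and the tubules to the divergent one. DiI can indeed fill these tubules poorly, perhaps because it partitions unevenly between membranes, though that is unproven. The missing counts and lengths fall mainly in the M6a group, so expect the effect to look too small, by an unknown amount.

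Identical staining therefore doesn't ensure a fair comparison. Trace M6a's own tag, and give controls the same tag on a surface membrane protein that induces no tubules. If a shared stain is essential, use red-tagged constructs with the green dye NBD-C6-sphingomyelin, which reaches the tips better. Fixation can separately shorten protrusions or halve their number, so compare tag-channel counts and lengths live and fixed in both groups, and measure live if either falls.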